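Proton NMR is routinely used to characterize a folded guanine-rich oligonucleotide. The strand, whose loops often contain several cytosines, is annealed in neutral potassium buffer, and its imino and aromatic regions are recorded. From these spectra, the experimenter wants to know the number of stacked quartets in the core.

Observed imino area equals 4a times the number of visible quartets, where a is the average resolved one-proton area. Visibility depends on a quartet's surroundings. A loop C•C pair stacked on it may gain and lose a proton over microseconds to milliseconds, making the neighboring frequencies fluctuate. Near neutrality this can erase all four iminos, so four layers read as three.

Such broadening needs both protonation states to be populated. Shifting the pH can deplete one, whereas cooling may never slow the motion enough.

Hence, fold once and measure at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4 without reannealing. Where intensity is greatest, probably under pH 6, integrate one conformer's Hoogsteen iminos to obtain A. The quartet number is A/(4a), which cyclic H1–H8 NOEs should confirm.

That number carries over to neutral pH only if the aromatic fingerprint and conformer ratios persist, since some quadruplexes switch topology. Evidence for this explanation is narrow, and your titration may reveal a different window of loss or none.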